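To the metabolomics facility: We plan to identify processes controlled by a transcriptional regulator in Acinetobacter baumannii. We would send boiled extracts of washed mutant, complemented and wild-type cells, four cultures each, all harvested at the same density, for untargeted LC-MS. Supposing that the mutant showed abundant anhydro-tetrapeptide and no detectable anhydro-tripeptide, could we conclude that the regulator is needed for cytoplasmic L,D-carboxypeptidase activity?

Thank you for the details. Unequal harvest density is our commonest concern with such requests, and your matched sampling removes it.

The difficulty is that these molecules have a history. Pieces released from a polymer retain the modifications made while they were part of it, so an absent piece may never have been supplied in the first place.

In your cells, the periplasmic L,D-transpeptidase creates tripeptide stems in the wall. A regulator needed for that enzyme could produce a tetrapeptide shift with the carboxypeptidase working normally, and you would pursue the wrong target gene. Indeed, cells lacking only the carboxypeptidase retain wall-derived tripeptide in this species, so its complete disappearance would make us particularly keen to see the wall. From those two peaks, you could conclude only that the regulator affects the balance of turnover products.

We can go further by searching the same runs for UDP-MurNAc-tetrapeptide. Its accumulation, with falling UDP-MurNAc-pentapeptide, would support a trimming defect. Please also send sacculi for muramidase digestion, where loss of 3-3 links, tripeptide stems and glycine-exchanged stems would implicate transpeptidation. A regulator could affect both enzymes, so we need both measurements. Lastly, send cells and supernatants from an ampG deletion with and without the regulator. An anhydro-tetrapeptide difference that remains with import blocked would suggest an effect upstream of the cytoplasm.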